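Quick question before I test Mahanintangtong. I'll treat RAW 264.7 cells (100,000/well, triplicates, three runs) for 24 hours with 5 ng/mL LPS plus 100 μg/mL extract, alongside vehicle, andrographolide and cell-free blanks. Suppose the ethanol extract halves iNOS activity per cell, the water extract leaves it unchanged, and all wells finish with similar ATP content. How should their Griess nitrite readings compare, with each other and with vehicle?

Let's follow the signal from cell to plate reader. LPS induces iNOS, iNOS makes nitric oxide, and some of that accumulates as nitrite, which Griess reagent detects. Our reading therefore depends roughly on the number of working cells multiplied by their average output over 24 hours.

Could we be seeing fewer living cells? To halve nitrite that way, we would need to lose something like half the cells early on, and more if they died late. That should show clearly as reduced ATP. ATP per cell can shift with metabolism, but survivors would have to roughly double theirs to hide such a loss. With similar ATP in all wells, we can set killing aside as a meaningful explanation.

Could the extracts distort the chemistry? Herbal material can add colour or nitrite, and some constituents scavenge nitric oxide or weaken the Griess reaction. Cell-free blanks containing each extract correct for added signal. They wouldn't reveal lost signal, but that would need to be a sizeable fraction of a nitrite level typically in the tens of micromolar, and nothing given suggests it at this dose. A nitrite spike into those blanks would be an easy check on the detection step.

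So, after blank subtraction, we expect the ethanol extract to give about half the nitrite of LPS plus vehicle, and the water extract to give about the same as vehicle. The ethanol reading should thus be about half the water reading, assuming the inhibition holds through most of the production period. Any basal nitrite will put the ratio slightly above one half. Andrographolide should also lower nitrite, and we can read the ethanol result as reduced nitric oxide output per cell.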